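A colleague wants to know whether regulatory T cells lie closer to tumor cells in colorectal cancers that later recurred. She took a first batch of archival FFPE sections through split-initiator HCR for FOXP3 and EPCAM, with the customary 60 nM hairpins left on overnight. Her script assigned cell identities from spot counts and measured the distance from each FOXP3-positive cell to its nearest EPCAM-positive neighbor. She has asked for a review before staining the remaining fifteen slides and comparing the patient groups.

The distances are only as reliable as the cell identities. Overnight exposure to 60 nM hairpins can yield nonspecific spots, probably through tissue binding or uninitiated polymerization. Because regulatory T cells are scarce, even occasional false FOXP3 calls within tumor glands could mimic close contact. Briefer amplification would sacrifice brightness that archival tissue needs. I recommend lowering each hairpin to 6 nM and leaving the duration alone.

1. Establish the concentration first, as the reported advantage is unquantified and comes from one group. Stain serial sections at 6, 20 and 60 nM, each beside a no-probe control, and omit hairpins from another to reveal autofluorescence. Select the lowest concentration that maintains detection of known positives. If the 60 nM control shows appreciable hairpin signal, repeat the first batch.

2. Calculate stock volume as final concentration × final volume ÷ stock concentration. At 6 nM, fifteen slides require 3 µL of each of four 3 µM hairpins and 1,488 µL of amplification buffer.

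3. Hold the hairpins individually at 95 °C for 90 seconds, then rest them for 30 minutes at room temperature, shielded from light. Equilibrate the tissue in buffer during the rest.

4. Combine hairpins and buffer, coverslip each section with 100 µL, and amplify for 12 to 16 hours in darkness at room temperature.

5. Use 5× SSC with 0.1% Tween 20 for successive washes of 5, 15, 15 and 5 minutes. Add nuclear stain and autofluorescence quencher before mounting.

6. Remove cells that fluoresce in an unlabeled channel. Tally spots in dilated nuclear masks, place cutoffs at each distribution's upper tail, and verify them visually. FOXP3 cells should resemble lymphocytes and seldom score for EPCAM.

Only then should she calculate distances. The tallies are not validated as absolute transcript numbers, and abundant EPCAM spots may fuse. If she needs such numbers, she should also test digital HCR at 60 nM for 45 to 90 minutes, reporting integrated intensity where spots remain inseparable.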